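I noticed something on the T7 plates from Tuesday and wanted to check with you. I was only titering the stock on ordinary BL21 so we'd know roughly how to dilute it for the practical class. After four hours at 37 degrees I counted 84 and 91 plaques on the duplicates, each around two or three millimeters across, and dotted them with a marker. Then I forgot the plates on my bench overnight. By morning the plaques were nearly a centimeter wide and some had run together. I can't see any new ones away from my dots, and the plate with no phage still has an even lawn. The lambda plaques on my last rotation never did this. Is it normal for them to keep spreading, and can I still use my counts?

Yes, that's normal for T7, and your counts are good. Four hours at 37 degrees is a sensible time to read it, and 84 and 91 agree well. With no new plaques away from your dots and an even control lawn, there's no sign that you counted too early or had contamination.

Most phages, lambda included, largely stop spreading once the lawn reaches stationary phase, because they need actively growing cells. T7 is unusual in continuing to multiply on an aging lawn, so its plaques keep widening, even at room temperature.

Use the mean of 87.5, divide by the volume of diluted phage you plated in milliliters, and multiply by the dilution factor. For example, if you plated 0.1 mL of a millionfold dilution, the stock is about 8.8 × 10^8 PFU per mL.

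For the practical, aim for around 30 to 50 plaques per plate and have them read at three to four hours. If the students won't be back until another day, move the plates to the fridge once the plaques are a couple of millimeters across so they stay countable.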